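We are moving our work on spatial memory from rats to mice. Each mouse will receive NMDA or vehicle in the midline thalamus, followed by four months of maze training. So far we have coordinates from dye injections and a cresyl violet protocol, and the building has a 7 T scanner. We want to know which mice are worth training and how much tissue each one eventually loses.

Scan one hour after infusion to identify successful lesions, and measure their final size with NeuN. Both choices follow from what creates the contrast.

T2 brightness reflects water. NMDA rapidly causes oedema, which in rat thalamus at 7 T is clear and at its largest by one hour, while vehicle leaves only a trace. Brightness therefore shows that the drug acted. However, bright volume includes swollen tissue that will survive, making it roughly five times the final lesion. That factor varies too much between animals to divide out.

Cresyl violet stains both neurons and glia, so a lesion filled with glia can look intact. Low-magnification tracing captures about half the damage, and less after months. NeuN labels neurons, so its gap marks their loss.

The procedure follows from this:

1. Acquire T2-weighted turbo-RARE images at one hour, starting with TR 2000 ms, effective TE 48 ms, 0.08 mm pixels and 0.3 mm slices.
2. Check the needle tip, then multiply the summed bright areas by slice spacing.
3. Set a cutoff against histology in your first mice, including vehicle controls. Exclude later NMDA mice below it before training.
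4. Block free-floating 40 µm sections. Apply mouse anti-NeuN (1:2000, 18 hours, room temperature), biotinylated secondary (1:500, one hour), avidin-biotin peroxidase and diaminobenzidine. In mouse tissue, also block endogenous immunoglobulin and include a control without primary antibody.
5. From a random start, trace the neuron-free zone, including gliosis, on every fourth section. Volume equals summed area × 0.16 mm.
6. Sample more densely if the Gundersen-Jensen coefficient of error exceeds 7%. If tissue has collapsed, also compare spared volume with shams.

The evidence comes from rats, and results are mixed across laboratories. Scan your first mice again at three hours to check the timing, because a smaller dose may show up later.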